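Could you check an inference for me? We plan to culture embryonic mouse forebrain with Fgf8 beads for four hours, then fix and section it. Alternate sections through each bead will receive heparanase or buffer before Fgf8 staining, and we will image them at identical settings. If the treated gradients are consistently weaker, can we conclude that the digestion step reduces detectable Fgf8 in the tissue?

A weak signal at a lone endpoint always makes me ask whether something peaked unseen. Heart injury markers in dosed mice, for example, can rise and subside before the animals look ill. In living forebrain treated with heparanase, a strong early gradient fades and bead Fgf8 roughly halves by four hours, so one needs earlier samples and bead-edge readings.

But that requires the groups to have different histories in culture. Your enzyme arrives after fixation, and each pair of sections shares one explant and one bead. Whatever that source did over four hours, it did for both.

So yes, your conclusion would follow. Keep the single endpoint, mask the bead, subtract background and compare the sections in pairs.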